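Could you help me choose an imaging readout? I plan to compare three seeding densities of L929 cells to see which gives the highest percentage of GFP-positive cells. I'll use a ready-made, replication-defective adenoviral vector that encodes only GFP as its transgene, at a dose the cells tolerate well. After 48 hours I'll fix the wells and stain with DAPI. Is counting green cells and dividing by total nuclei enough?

Yes, it is. Green counts can miss infection when a lytic, cell-fusing virus such as MHV-A59-GFP is used in L929 cells, because some of its syncytia show no GFP. Your vector doesn't replicate or fuse cells, so there are no virus-induced syncytia to search for.

Segment the nuclei, set the GFP threshold from untransduced wells, and divide positive cells by total nuclei. Keep exposure settings constant and average replicate wells at each density. Then choose the density that gives the highest GFP-positive percentage.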